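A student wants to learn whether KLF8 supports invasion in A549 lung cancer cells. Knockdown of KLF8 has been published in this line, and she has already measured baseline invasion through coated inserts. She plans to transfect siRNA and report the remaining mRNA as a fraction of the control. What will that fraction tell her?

Each PCR cycle roughly doubles the product, so abundance relative to the modest housekeeping gene TBP is approximately R = 2^−(Ct KLF8 − Ct TBP). Her fraction is R(siRNA)/R(control). Shrinking both terms a thousandfold leaves it unchanged, so a reported knockdown cannot establish abundance.

Sequencing retains that information, because reads accumulate roughly in proportion to transcript abundance and length. Removing library size gives parts per million: 1,000,000 × gene value / protein-coding total. Length handling varies, so compare orders of magnitude. Shallow sampling produces zeros, so require well-detected TBP.

Untreated controls from unrelated studies were not selected for any KLF8 result. Their agreement therefore outweighs one paper, and values consistently below about one suggest an unexpressed gene. KLF8 in untreated A549 falls in that range, so siRNA will probably yield nothing or an off-target effect.

She should choose an expressing line by the same calculation and confirm it with controlled, intron-spanning qPCR and a validated antibody before starting. Because stocks and conditions differ, convincing expression in her own A549 would also justify proceeding.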